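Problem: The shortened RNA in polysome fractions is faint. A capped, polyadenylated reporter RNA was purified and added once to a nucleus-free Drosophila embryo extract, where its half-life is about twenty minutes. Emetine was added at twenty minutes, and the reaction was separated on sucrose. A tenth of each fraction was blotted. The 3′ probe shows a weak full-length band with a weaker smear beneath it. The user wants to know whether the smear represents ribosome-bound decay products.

Decay fragments are hard to see when fresh full-length RNA keeps arriving. In cells transcribing an unstable message, the remedy is to block transcription for about one half-life before arresting ribosomes. This reaction, however, received a single dose of purified RNA, and nothing replaces it. The population has already aged for a half-life, so actinomycin D would add nothing.

Treat this as an ordinary sensitivity problem.

1. Keep the emetine step as it is. Precipitate the remainder of each fraction and load more RNA.
2. Check transfer and probe quality with a dilution series of the input RNA, then lengthen the exposure.
3. Hybridize separately for the two ends of the coding region. Products of 5′ to 3′ decay should appear with the 3′ probe alone.
4. Examine the input RNA and ribosomal RNA for breakage.
5. In a parallel reaction, substitute harringtonine for emetine so that elongating ribosomes run off. A shift of the smear toward lighter fractions supports its association with translating ribosomes.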